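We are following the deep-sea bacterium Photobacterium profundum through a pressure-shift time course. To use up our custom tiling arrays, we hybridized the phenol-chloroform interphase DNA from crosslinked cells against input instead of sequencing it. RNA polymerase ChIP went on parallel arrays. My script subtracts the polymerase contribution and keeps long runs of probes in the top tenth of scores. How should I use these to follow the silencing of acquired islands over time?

Keeping only the top tenth discards any silencer-bound DNA that the extraction depletes, whichever instrument reads it. In the related Vibrio cholerae, AT-rich islands overlapping H-NS often read negative, whereas enriched domains contain more GC and metabolic genes.

At every time point, also run your script on sign-reversed scores with a recalculated cutoff, and follow both classes separately. Retain only quiet troughs already visible in the interphase-to-input ratios, as polymerase subtraction can manufacture others. Check your protocol's sign at a known silent island, and judge loss of silencing by rising polymerase occupancy.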